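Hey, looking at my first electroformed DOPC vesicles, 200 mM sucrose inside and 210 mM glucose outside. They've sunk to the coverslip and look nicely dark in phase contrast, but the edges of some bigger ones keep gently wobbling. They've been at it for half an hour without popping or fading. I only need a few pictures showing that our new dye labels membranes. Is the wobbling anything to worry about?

No, that's normal for healthy vesicles. DOPC bilayers are soft enough for thermal motion to ripple them, and your slightly more concentrated glucose draws out a little water, leaving some slack membrane. It shows most in the big ones. The lasting dark contrast tells you they're holding their sucrose.

Go ahead and take your pictures. Focus at the equator for a crisp ring and use short exposures, around 10 to 50 ms if the dye is bright enough, or pick smaller, rounder vesicles if you see blur. Take a matching phase contrast image, plus one of unlabelled vesicles at the same fluorescence settings to show that the signal comes from your dye.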